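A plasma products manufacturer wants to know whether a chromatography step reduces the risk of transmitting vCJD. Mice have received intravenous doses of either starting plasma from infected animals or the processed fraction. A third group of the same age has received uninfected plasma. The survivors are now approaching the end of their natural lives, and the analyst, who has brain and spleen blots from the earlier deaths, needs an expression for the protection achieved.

Let p be the probability of transmission and d the fraction of transmissions that give a positive blot. The observed attack rate is p × d. Writing 1 for processed and 0 for starting material gives:

Apparent protection = 1 − (p₁/p₀)(d₁/d₀).

This matches true protection when d₁ = d₀. However, intravenous blood products can produce prion protein (PrP) deposits seen only by cord immunohistochemistry, or transmissible illness without detectable abnormal PrP. Their share depends on the material, being higher with plasma than buffy coat, so processing could change d. If it merely halved d, a useless step would appear 50% protective.

The remedy is to bring d closer to one in both arms:

1. Immunostain brain, spleen and cervical, thoracic and lumbar cord from every mouse, since healthy aged survivors can carry deposits.
2. Count specific deposits or positive blots as infection.
3. Count unexplained neurological signs, or lesions exceeding aged controls on blind reading, as suspected disease. Otherwise negative mice without cord sections remain indeterminate.
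4. Calculate protection, with confidence intervals, for blot positives, all infected, and infected plus suspected.

Whether this particular step changes d is unknown. Successively falling estimates would suggest that it does.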